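An early stop codon is meant to reveal whether a cell needs a protein. Sometimes the leftover peptide, about twenty residues long, apparently still does the job. Adding even a short detection tag can inactivate it, possibly by upsetting folding, binding or localization, so the mutation is mistaken for a complete loss.

The human ion channel TRPM2 is far larger, yet three HA tags on its C-terminus greatly weaken its currents, probably by disturbing an adjacent gating domain. It still reaches the cell surface. In both cases, a molecule can be detected while lacking a property of the original.

**Exercise**

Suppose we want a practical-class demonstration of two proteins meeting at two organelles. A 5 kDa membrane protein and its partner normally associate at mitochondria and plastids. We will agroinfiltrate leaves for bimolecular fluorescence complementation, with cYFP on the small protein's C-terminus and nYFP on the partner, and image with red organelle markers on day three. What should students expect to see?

**Solution**

One tagged version is representing a tiny native molecule. Attachments can block some contacts while sparing others. Like the peptide, this protein is small relative to its tag, since cYFP is about 9 kDa. Like the channel's arrival at the surface, fluorescence shows only that something still works. Students may see both organelles, or they may see one and wrongly rule out the other.

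Reciprocal pairings can both fluoresce yet label different organelles, probably because a fragment masks a targeting signal. Choosing the lighter fragment is no guarantee. Before the class, image both fragment assignments side by side against every marker, with negative and single-fluorophore controls. Repeat with the small protein tagged at its N-terminus. Start each of the three strains at OD600 0.1, then titrate to see whether the pattern holds.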